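When does a good start count as a result? In the freshwater animal Hydra, gadolinium multiplies the cups with which cells swallow fluid, but produces no detectable rise in dye-filled vesicles. Nobody knows whether the cups fail or the dye goes unseen.

In mosquitoes, malaria cysts in the gut seem to promise an infectious insect. At high temperatures, though, many infections never reach the salivary glands. Both counts are taken partway along, and both overpredict what is found at the end.

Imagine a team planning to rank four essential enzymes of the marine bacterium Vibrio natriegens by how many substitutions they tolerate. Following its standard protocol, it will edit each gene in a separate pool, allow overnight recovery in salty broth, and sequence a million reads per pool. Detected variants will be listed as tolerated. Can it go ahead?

A detected variant, like a cup or a cyst, has only begun. It must still support repeated division, so the list may be too long. And just as the mosquito shortfall varies with temperature, this one may vary with the gene, scrambling the ranking.

That risk is real in E. coli, where defective variants survive recovery, probably on surplus enzyme capacity, and fade at different speeds for different genes. The team should check its own organism by adding about 15 generations of passaging, with dilutions frequent enough to keep growth exponential. Samples every five generations should show whether variants are still disappearing. The ranking should come from a single endpoint, extended if necessary, at which losses have levelled off in all four pools.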